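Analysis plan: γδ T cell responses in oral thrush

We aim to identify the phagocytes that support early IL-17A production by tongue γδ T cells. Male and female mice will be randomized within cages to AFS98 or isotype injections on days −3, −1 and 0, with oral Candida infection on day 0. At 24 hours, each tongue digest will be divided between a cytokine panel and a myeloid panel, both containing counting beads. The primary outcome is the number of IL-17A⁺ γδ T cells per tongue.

Successful depletion will mean loss of Langerin⁺ dendritic cells relative to infected isotype controls. We will count live CD45⁺CD11c⁺MHCII⁺ cells by Langerin and CD11b, reporting Ly6C⁺CCR2⁺ recruits separately. CD64 will not define macrophages, because tongue Langerin⁺ cells carry it too.

Although CSF1R blockade clears macrophages elsewhere, we expect roughly unchanged Langerin⁻ macrophage-like counts, and their persistence will not justify excluding animals. This expectation has limited support, so we will report confidence intervals for every subset. If it holds, reduced IL-17A will be provisionally attributed to dendritic cell loss, with altered survivor function as an alternative.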